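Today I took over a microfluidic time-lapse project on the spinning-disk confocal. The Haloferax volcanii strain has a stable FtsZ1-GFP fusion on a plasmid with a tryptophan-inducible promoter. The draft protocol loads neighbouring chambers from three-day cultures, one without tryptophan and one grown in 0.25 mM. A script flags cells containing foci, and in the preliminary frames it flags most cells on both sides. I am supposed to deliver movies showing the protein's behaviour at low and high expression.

The flags cannot tell me whether expression is similar. The promoter leaks in stationary cells, and a trace of polymerizing protein probably suffices to trigger the script. I expect several small spots per uninduced cell, against one large focus about ten times brighter per induced cell. That large focus may well be an inclusion body, so I cannot treat it as normal localization either.

First I will confirm that trpA is on the plasmid or chromosome. Otherwise the tryptophan needed for growth would already induce the fusion. Then I will grow precultures without it.

For the main movies, I will dilute into fresh medium and allow 12 to 18 hours of growth before calling anything a low baseline. A parallel portion gets tryptophan at dilution, titrated between 0 and 0.25 mM. Plasmid-free cells get their own chamber.

Laser power, exposure and gain must match everywhere and capture at least a tenfold difference without saturation. A shared display range may make uninduced cells look empty, so I will add a labelled, rescaled view. Its maximum can start near one tenth of the induced maximum above background, and I will adjust it once I have measurements.

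The script needs the most important change. Alongside the fraction with foci, it must report spot number, size and intensity, with rings counted separately. I will calculate cellular intensity as mean pixel value minus background, and plot it on a log scale beside the plasmid-free control.

I will also follow the old cultures through regrowth, checking frames at 0, 6, 12 and 18 hours. Uninduced spots should yield to rings around 6 hours and be gone by about 12, although faint rings may remain. Wherever single bright foci persist, I will lower or shorten induction.

The ratio and timings are only starting estimates from one fusion, so I will measure them in my chambers. Without biochemistry, I can only call persistent foci probable aggregates.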